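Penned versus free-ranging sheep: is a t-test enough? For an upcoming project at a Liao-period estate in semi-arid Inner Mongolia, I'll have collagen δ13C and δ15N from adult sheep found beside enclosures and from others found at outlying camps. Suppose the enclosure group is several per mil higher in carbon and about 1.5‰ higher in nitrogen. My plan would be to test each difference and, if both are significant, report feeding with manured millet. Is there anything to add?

Two significant tests could lead you to report field management that never existed. They show that the groups differ, but wild forage can move both isotopes too. In your region, wild annual C4 herbs average about 2‰ higher in leaf δ15N than biennial and perennial C3 herbs. You need to test what remains after allowing for them.

Start with local plants, because this is the input you can least afford to guess. Findings differ between labs, even in which group is higher, and the species mix matters greatly. Obtain δ15N and nitrogen concentrations for the main forage species at several unmanured sites, from existing data or your own sampling. Only compare plants growing together, as site baselines can differ by more than the gap. Define D as C4 minus C3 δ15N, weighting each species by its likely contribution to sheep dietary nitrogen.

Then estimate each group's C4 fraction, f, from δ13C, allowing for diet-to-collagen enrichment and the modern atmospheric shift in plant values. Convert it to a nitrogen share with p = f × N4 / (f × N4 + (1 − f) × N3), where N4 and N3 are the C4 and C3 nitrogen concentrations.

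For comparable sheep sharing a baseline, calculate:

residual = (δ15N_enclosure − δ15N_camp) − D × (p_enclosure − p_camp).

If D were 2‰ and the shares differed by 0.5, weeds would account for 1‰ of your supposed 1.5‰. Get an interval for the residual by resampling sheep and plant sites while varying the diet assumptions. Keep the sign of a negative D, and drop the correction if D is tightly around zero. Without a usable D, report the outcome under positive, zero and negative offsets.

If the interval includes zero, say that wild forage is sufficient, though crop fodder is not excluded. If it lies clearly above zero, propose manured millet as a candidate alongside baseline differences, dung-enriched pasture and physiology, and analyse the estate's charred grain next.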